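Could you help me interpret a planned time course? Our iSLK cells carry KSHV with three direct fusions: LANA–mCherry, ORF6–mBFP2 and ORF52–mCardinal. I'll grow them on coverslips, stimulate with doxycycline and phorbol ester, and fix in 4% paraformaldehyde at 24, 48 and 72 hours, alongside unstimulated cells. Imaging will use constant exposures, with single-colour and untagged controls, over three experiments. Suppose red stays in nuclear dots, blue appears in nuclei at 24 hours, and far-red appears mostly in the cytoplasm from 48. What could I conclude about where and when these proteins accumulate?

A direct fusion goes wherever its viral partner takes it, whereas a free fluorescent protein, at roughly 27 kDa, passes through nuclear pores and spreads across both nucleus and cytoplasm. That difference matters because a clipped tag would still glow. If cleavage dominated your signal, though, the affected channel would show a fairly even whole-cell haze. Free tags would not produce nuclear dots, nuclear confinement or mainly cytoplasmic fluorescence, so cleavage does not explain these patterns.

You could conclude that tagged LANA remains in nuclear foci through reactivation, consistent with its binding to viral genomes. ORF6 accumulates in nuclei by 24 hours, as expected for the early single-stranded DNA-binding protein. ORF52 becomes detectable between 24 and 48 hours and accumulates mainly in the cytoplasm, fitting a late tegument protein involved in virion assembly.

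The unstimulated cells tie the new signals to induction, and your colour controls account for bleed-through and autofluorescence. Report the times as first detection at your sampling intervals, with early nuclear ORF6 followed by late cytoplasmic ORF52.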